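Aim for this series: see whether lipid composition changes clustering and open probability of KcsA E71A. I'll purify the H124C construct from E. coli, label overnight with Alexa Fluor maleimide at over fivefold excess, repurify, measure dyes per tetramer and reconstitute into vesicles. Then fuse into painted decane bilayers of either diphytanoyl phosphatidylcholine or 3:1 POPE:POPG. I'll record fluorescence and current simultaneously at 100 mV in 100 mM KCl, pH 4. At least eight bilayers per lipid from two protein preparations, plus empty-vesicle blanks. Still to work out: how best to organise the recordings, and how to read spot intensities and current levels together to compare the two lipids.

Fluorescence counts labelled channels whether or not they conduct, while current sums open channels across the whole bilayer. Divide each background-subtracted, pre-bleach spot intensity by single-dye brightness and dyes per tetramer to estimate cluster size. Divide mean leak-subtracted current by unitary current, measured separately for each lipid, to obtain NPo.

Docked vesicles and silent channels can inflate the optical count, so take open probability from recordings with few, countable current levels. Compare cluster sizes with the frequency of simultaneous multi-channel steps, without assigning steps to particular spots.

Alternate lipids within each day and preparation, keeping protein loading and illumination fixed. Compare lipids at similar channel densities, treating each bilayer as one replicate.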